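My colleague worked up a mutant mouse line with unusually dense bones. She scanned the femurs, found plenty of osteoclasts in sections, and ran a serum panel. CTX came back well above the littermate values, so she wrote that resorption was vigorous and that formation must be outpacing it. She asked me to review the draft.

Her conclusion is premature. Mice whose osteoclasts barely resorb can show more than double normal CTX, probably because the cells are so numerous. Normalizing to TRAcP 5b is unsafe, since the defect may also hinder TRAP secretion. For this and every such line, she should grow mutant and littermate osteoclasts on bone slices, using spleen precursors if bone fills the marrow, and divide resorbed area by osteoclast count. If the mutant/control confidence interval falls below a preset margin, resorption is defective regardless of serum. Claiming increased formation requires separate evidence, such as calcein labeling.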